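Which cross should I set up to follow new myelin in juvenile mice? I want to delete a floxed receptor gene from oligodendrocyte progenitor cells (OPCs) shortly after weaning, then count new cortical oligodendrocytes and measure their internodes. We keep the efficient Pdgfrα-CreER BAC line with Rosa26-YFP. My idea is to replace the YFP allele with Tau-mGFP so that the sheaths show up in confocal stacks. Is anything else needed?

Plan on changing the driver too. Although yours is reported to be OPC-specific with Rosa26-YFP, with Tau-mGFP it gives GFP throughout the motor cortex and corpus callosum, leaving no individual cells to count. The cause is unknown. This is known from one adult C57BL/6 colony, so you need to check what happens in juveniles.

1. Obtain the separate, less efficient Pdgfrα-CreERT2 line, which in adults labels a countable subset with resolvable internodes. Check that you are getting the 2008 transgenic, since your 2010 BAC line has almost the same name.

2. Pilot the pairing at your intended age before breeding cohorts. Stain for GFP and PDGFRα 7 days after the first tamoxifen dose and at your endpoint, alongside vehicle-treated littermates of the same genotype. You want distinct lineage cells and nearly blank controls. If vehicle also gives widespread GFP, less tamoxifen cannot help.

3. Measure receptor deletion independently of GFP. In adults gavaged with 300 mg/kg daily for four days, expect deletion in about half of OPCs, against about 90% with the efficient line. That rough guide rests on one gene and may not carry over to young animals.

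4. Classify GFP-positive cells by PDGFRα staining and morphology. Make sure the labeled fraction of OPCs matches between genotypes before comparing fates.

5. Confirm cell production with the efficient driver and no Tau-mGFP, because partial deletion can hide a phenotype. The adult schedule is EdU at 0.2 mg/mL in drinking water for 24 days, starting 7 days after the first tamoxifen dose. Verify that nearly all OPCs are labeled, then compare densities of EdU-positive, CC1-positive cells. Your internode findings will still rest on partial deletion.

Order the 2008 line for a juvenile pilot, and keep your current driver for the EdU counts.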